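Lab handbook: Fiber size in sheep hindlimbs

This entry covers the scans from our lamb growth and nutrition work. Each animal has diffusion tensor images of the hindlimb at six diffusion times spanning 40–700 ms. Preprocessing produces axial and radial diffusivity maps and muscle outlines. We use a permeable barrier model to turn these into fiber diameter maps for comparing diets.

1. Calibrate free diffusivity, D0, by freely fitting region-averaged radial curves. Substituting axial diffusivity probably overshoots, lowering diameter and raising permeability.
2. Fix each lamb's D0 at its mean axial diffusivity above 50 ms times the flock's fitted-to-axial ratio. The human figure, roughly 0.9, may not transfer.
3. Bound the membrane time scale τ around the regional values, because unconstrained voxel fits are noisy.
4. Cross-check diameters against the regional fits, since even random parameters look convincing.
5. Leave permeability uninterpreted, because D0 and the τ bounds largely dictate it.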